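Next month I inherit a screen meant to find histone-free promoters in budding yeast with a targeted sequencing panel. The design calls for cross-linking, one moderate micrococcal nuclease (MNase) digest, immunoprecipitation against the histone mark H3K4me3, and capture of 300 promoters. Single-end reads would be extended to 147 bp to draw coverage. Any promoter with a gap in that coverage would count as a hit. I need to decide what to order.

Above all, I need a very light digest pulled down with an antibody to core H3 or H4, so that I can examine its short fragments alone. In cross-linked budding yeast, that preparation reveals histone-associated DNA at many promoters that otherwise look empty. H3K4me3 pull-downs miss this signal in yeast, so a gap in the planned track would not demonstrate depletion.

Extending single reads to 147 bp also conceals the real lengths, so I need paired ends. I don't know how well the panel captures small inserts, and the genome is small enough to sequence whole instead.

I will use two MNase levels at least tenfold apart and split the fragments into under 140 bp and 140–200 bp, checking that the split falls just beneath my nucleosome peak. Each class gets normalized to its own total and plotted at start sites for both levels. For depth, fragment count × 170 bp / mappable genome size should far exceed 240 overall and 1.3 for light-digest short fragments.

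I will order the core antibody and paired-end run, and disqualify any hit with a short-fragment peak in its gap.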